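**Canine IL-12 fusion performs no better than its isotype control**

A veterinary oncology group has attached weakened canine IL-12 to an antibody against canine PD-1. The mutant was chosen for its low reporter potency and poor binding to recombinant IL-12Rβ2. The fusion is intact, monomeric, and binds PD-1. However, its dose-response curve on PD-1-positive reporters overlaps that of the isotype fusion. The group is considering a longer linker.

**Likely cause:** The cytokine may still attach to cells through IL-12Rβ1. An assay using IL-12Rβ2 alone cannot reveal this. If attachment is intact and the defect lies in the following signaling step, antibody anchoring offers little, and changing the linker is unlikely to help.

**Check:** Stain cells expressing both canine receptor chains with tagged mutant or wild type, without the PD-1 antibody. Begin at 10 pM to 1 µM, ensure that wild type saturates, and subtract the flow signal from receptor-negative cells. Repeat on activated dog T cells. Near-normal binding supports this diagnosis.

**Remedy:** Screen replacements, beginning at the p40 receptor interface. Select for a large loss of cell binding with signaling preserved at high concentrations. Rebuild both fusions and divide the isotype EC50 by the targeted EC50. Look for a ratio well above one that collapses when PD-1 is absent or blocked.

**Caution:** This guidance comes from limited work on mouse and human IL-12, and the mechanism is inferred. The rebuilt pair will show whether it carries over to dogs.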